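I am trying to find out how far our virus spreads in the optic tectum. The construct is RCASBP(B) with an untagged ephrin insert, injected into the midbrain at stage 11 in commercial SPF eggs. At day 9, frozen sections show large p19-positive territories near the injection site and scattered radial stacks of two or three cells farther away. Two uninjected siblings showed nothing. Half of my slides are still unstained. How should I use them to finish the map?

Use the remaining slides to detect the subgroup B envelope protein, gp85, and draw the map from that signal. Your distant stacks may be infected, but endogenous proviruses commonly produce identical Gag patterns in SPF embryos. Siblings differ in this respect, so two negatives prove little. Even if a third of the flock stained, both would be blank nearly half the time. Adding p27 would not help, as it is expressed together with p19.

The endogenous loci belong to subgroup E, which is why the envelope separates them from your vector. Incubate fixed sections overnight at 4°C with chicken anti-subgroup B serum, followed by fluorescent anti-chicken IgY. Establish the dilution and specificity yourself on known infected and uninjected tissue, and run a secondary-only control for embryonic IgY. Ideally, include uninjected tissue that stains for Gag, which should show no envelope signal. Should the serum be unavailable, hybridize with a probe against the B-specific regions of gp85.

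Accept only envelope-positive territories and stacks as infected. Confirming that they express the ephrin requires its own assay.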